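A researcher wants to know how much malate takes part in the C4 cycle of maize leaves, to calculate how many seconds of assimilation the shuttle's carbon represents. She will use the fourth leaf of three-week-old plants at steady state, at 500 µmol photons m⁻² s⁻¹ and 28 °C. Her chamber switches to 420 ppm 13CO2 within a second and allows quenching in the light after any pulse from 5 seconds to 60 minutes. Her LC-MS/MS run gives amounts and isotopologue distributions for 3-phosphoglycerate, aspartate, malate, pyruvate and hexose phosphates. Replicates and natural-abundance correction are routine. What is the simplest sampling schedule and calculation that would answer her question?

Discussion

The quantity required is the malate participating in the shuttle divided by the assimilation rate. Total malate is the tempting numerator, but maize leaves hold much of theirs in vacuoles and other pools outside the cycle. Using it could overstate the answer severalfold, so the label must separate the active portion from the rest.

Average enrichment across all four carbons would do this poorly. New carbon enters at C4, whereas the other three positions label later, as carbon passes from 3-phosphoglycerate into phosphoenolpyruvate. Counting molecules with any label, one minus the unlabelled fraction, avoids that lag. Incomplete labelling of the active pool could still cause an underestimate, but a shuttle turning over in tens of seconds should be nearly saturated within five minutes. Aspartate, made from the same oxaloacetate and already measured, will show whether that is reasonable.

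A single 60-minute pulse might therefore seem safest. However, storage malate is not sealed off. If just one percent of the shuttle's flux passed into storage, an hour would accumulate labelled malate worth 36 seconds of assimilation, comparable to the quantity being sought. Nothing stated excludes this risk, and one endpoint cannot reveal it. Could several late points do so? They would expose steady accumulation, but a side pool that had already filled would leave no slope and would be counted with the shuttle. A late plateau or its intercept is thus an upper bound. Whether the excess matters cannot be reasoned out. Limited experimental work indicates that some maize malate labels over minutes, probably outside the cycle, and can more than double the apparent pool, although labs disagree and the difference may sometimes be small.

She should measure before that malate gains much label, which in such work means roughly the first 20 seconds. After quenching in the light at 0, 5, 10 and 20 seconds, she regresses the unlabelled percentage of malate on that of aspartate, one point per sample. Assuming aspartate is nearly all active and labels at a similar rate to shuttle malate, the intercept is the inactive percentage. The remaining share of total malate, divided by net assimilation on the same basis, gives the seconds, since each malate delivers one CO2. One additional pulse length, 60 minutes, will show how much higher the late estimate runs in her plants.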